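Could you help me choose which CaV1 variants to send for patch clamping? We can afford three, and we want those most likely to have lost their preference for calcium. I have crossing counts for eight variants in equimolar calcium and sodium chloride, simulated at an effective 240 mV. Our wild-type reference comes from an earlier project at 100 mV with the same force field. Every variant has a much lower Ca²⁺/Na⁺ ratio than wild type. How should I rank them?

Most people would divide each variant's ratio by the wild-type ratio and pick the largest drops. Here, that confounds mutation with voltage. Even a wild-type pore can go from strongly selective near 100 mV to nearly unselective at 200 mV in simulation, so harmless variants could look ruined.

1. Run wild type at 240 mV. The threshold varies with the model and is not well mapped, so this checks how much voltage alone explains. Do not rank from that series, because a general collapse can hide real differences.
2. Rerun the variants at 100 mV, matching the reference's salts and restraints. Set each field as E = V/(fLz), using its charge-scaling factor f and box height Lz.
3. Allow tens of microseconds for serious candidates, since a selective pore passes only a few calcium ions per microsecond.
4. Compare sodium conductance with and without calcium to identify weakened block.
5. Rank the low-voltage ratios with exact binomial intervals, leaving poorly separated variants tied.

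Send the three with the clearest loss relative to wild type at that matched voltage.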